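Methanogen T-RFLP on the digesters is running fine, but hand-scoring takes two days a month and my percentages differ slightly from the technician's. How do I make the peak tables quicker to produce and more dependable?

I'd replace hand-scoring with one fixed set of rules, run as an R script on exported peak data. Small differences between scorers usually come from choices about baselines, shoulders and which minor peaks count towards the total, and a script makes those the same way every time.

Call peaks with one saved method in GeneMapper or the free Peak Scanner, and export size, height and area. These are reasonable starting rules:

- Keep fragments from about 50 bp to the top of your size standard, with a detection threshold near 50 RFU.
- Flag profiles with failed sizing, off-scale peaks or low total signal for rerunning.
- Use either height or area throughout. I'd take area, unless overlapping shoulders make integration erratic.
- Drop peaks below 1% of the total, then rescale the rest to 100%.
- Assign peaks to a fixed list of bins, about 1 bp either side of your established fragments, and flag anything outside them. Use observed sizes, which can differ from sequence predictions by several bases.

Before switching, run two or three old months through the script and compare with both sets of hand scores. Agreement within the spread of replicate PCRs is good enough, and larger gaps usually point to a bin edge or split peak. Then freeze the settings and reprocess the whole archive, so the change of method doesn't look like a change in the digesters.

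Put an aliquot of the same reference DNA through PCR and digestion with every batch to catch sizing drift and incomplete cutting. Review only the flagged traces and log any manual edits. After a day or two of setup, I'd expect the monthly job to take an hour or two.

If you'd rather not code, saved bins in GeneMapper plus a locked spreadsheet will do the same job. If new fragments appear often, automatic binning with Ramette's R scripts suits better than a fixed list.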